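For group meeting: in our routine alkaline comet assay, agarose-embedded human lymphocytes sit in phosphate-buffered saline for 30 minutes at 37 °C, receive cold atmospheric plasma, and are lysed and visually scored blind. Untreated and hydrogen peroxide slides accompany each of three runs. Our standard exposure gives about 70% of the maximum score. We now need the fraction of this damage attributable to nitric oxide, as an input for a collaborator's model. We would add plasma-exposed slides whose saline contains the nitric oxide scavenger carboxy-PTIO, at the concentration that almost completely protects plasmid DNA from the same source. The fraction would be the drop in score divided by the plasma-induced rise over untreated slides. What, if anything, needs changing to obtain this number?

Your calculation assumes that carboxy-PTIO removes the damage caused by nitric oxide and otherwise leaves the score alone. At 70% of maximum you have room to see a fall, and blinding limits scorer bias, although visual categories make any ratio approximate.

The harder issue is whether the plasmid result transfers to cells. Carboxy-PTIO is itself a redox-active radical, and your lymphocytes would spend 30 minutes in it at 37 °C before exposure. Cells can reduce it, and a concentration harmless to naked DNA could stress them and cause strand breaks, although results are mixed and it appears harmless or even protective in some cells and assays. Any such damage would mask protection, even giving a negative fraction. Neither your untreated nor your peroxide slides would reveal this, so you need scavenger-only slides.

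Would subtracting that background be enough? Nitric oxide does not readily break DNA directly, whereas plasma also supplies hydroxyl radicals and other oxidants that do. Almost complete plasmid protection could therefore mean that this concentration intercepts several species. Carboxy-PTIO also converts nitric oxide into nitrogen dioxide, which can itself cause damage. The corrected drop could thus overstate or understate nitric oxide's contribution, and more replicates would not resolve that.

I would run the experiment with two changes. First, add carboxy-PTIO slides without plasma to every run, matching concentration and timing. If they stay near untreated levels, calculate one minus the ratio of the plasma-induced rise with scavenger to the rise without it, each over its own baseline. If they show substantial damage, that concentration cannot give a usable fraction, because scores compress near the ceiling. Second, give your collaborator the result as the approximate fraction of the comet response preventable by carboxy-PTIO, since this assay alone cannot supply a nitric oxide fraction for the model.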